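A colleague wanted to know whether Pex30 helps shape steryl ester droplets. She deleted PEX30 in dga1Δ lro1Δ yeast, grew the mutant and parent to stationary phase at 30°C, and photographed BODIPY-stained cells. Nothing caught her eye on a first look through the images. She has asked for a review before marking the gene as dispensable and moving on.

Calling the gene dispensable would mistake an insensitive assay for a negative result. At 30°C, this background forms so few droplets, and such small ones, that even removing seipin changes little. She should repeat the growth at 37°C for 24 hours, which increases steryl ester stores and droplet number, and add a matched sei1Δ strain. After confirming viability and stationary phase, she should compare counts and full diameter distributions. A negative is credible only if the parent has more droplets than at 30°C and sei1Δ is unmistakably abnormal.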